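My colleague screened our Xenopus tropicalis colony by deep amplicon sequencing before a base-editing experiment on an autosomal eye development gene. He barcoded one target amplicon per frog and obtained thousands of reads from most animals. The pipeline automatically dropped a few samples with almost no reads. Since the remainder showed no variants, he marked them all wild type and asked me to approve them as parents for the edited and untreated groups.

I would withhold approval until each parent is shown to have two copies of the target. Deep sequencing still begins with PCR, and a chromosome missing a primer site supplies no reads. A frog carrying such a deletion therefore appears entirely normal at any depth. Read totals from a single endpoint PCR cannot reliably reveal the missing half. Two carriers could give untreated tadpoles the very defect we hope to attribute to editing, and an edit opposite the deletion would appear homozygous.

He should use digital PCR to divide target concentration by that of a single-copy autosomal reference, after checking the assay's performance here. Intact frogs should fall close to 1 and carriers close to 0.5. Both sexes need testing.

The discarded samples also belong back in the analysis, because absence of product may be their genotype. He should repeat the target alongside a nearby exon and an unlinked control. Where the control works and the target consistently fails, amplicons spaced along the gene can map the suspected gap. Nothing yet proves a deletion exists, but this screen could not exclude one.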